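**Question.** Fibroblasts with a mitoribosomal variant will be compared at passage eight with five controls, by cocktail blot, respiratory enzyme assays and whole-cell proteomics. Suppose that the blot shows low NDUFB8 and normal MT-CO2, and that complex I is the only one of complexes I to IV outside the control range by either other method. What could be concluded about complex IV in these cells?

**Model answer.** A normal marker can overstate health when it substitutes for a more demanding outcome. Pig airway cells expanded at length in room air, for instance, keep their usual markers yet fail when made to differentiate. Similarly, MT-CO2 can persist in mitoribosomal disease while complex IV activity and other subunits decline.

That error depends on the outcome going unmeasured. Here, the enzyme assay tests complex IV function directly, and proteomics covers its other subunits. Both are normal, so the band is not substituting for anything.

The straightforward reading therefore holds. Complex IV should be reported as unaffected in these fibroblasts, with no further testing needed.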